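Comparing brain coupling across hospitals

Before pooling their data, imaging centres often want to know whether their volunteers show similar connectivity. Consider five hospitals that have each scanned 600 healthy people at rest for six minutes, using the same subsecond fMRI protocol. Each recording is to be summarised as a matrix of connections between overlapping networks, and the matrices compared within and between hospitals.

Most analysts would extract about 25 networks, expecting fewer edges to be steadier. Yet each time course then probably mixes separate signals, generating spurious disagreement. Run stochastic PROFUMO at 100–150 modes as well. Broad networks persist, overlapping subcomponents appear, and even short recordings give sparser, far more similar matrices. Count surviving, non-artefactual modes before comparing partial correlations, because classic PROFUMO can prune to roughly 40 and replacing it may not suffice. The group prior might also mask differences, so repeat using time courses regressed without it.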